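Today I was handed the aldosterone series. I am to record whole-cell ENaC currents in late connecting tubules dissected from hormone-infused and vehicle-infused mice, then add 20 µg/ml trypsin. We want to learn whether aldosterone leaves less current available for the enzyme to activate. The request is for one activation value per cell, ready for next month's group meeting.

I cannot wait for a plateau, because the response usually peaks in 3–5 minutes and then decays, while this segment's current also rises unprovoked. I will cycle amiloride every two minutes throughout to track the amiloride-sensitive current, ΔI. With trypsin starting at zero, I will calculate ΔI(+3 min)/ΔI(−1 min), even for sluggish cells. From each ratio, I will subtract the mean ratio of mock-exchanged cells from the same infusion group. Since that timing comes from a single laboratory, I will first confirm the peak in pilot recordings.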